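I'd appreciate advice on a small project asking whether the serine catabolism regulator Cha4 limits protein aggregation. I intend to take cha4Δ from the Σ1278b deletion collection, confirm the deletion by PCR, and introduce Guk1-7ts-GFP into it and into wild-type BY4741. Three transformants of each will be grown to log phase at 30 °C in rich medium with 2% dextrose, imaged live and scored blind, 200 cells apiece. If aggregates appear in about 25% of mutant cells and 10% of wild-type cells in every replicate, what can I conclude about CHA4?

Your mutant comes from Σ1278b, whereas BY4741 derives from S288C, so the two strains differ in much more than CHA4. Any collection strain might carry a stray secondary mutation, but here the additional differences are certain and extensive. These backgrounds differ at tens of thousands of positions, and Σ1278b has notably higher cAMP/PKA activity, which dampens stress responses that influence protein folding and clearance.

That could plausibly shift a marginally stable reporter from 10% to 25% of cells with no contribution from Cha4. Background could also be masking part of a real effect. PCR confirms only that the gene is missing, and all three transformants inherit the same background, so their agreement cannot separate these explanations.

You could conclude that this Σ1278b cha4Δ strain has aggregates in about 2.5 times as many cells as BY4741, but you could not attribute the difference to CHA4.

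Change the comparison before you start. Either use the matching Σ1278b parent as your wild type, or delete CHA4 afresh in BY4741 and test a few independent deletants, with the reporter introduced identically throughout. Then restore CHA4 under its own promoter in the mutant, which also addresses secondary mutations. If aggregation rises against the matched parent and falls again when the gene is restored, you will have good evidence that Cha4 limits aggregation of this reporter.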